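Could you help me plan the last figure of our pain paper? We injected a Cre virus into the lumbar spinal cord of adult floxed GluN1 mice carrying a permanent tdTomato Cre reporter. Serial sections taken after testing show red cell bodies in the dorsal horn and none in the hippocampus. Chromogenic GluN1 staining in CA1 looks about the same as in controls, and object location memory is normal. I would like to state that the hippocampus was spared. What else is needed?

You can support that statement with the material you have. Nearly normal staining and memory become misleading where Cre has been active, because neurons that have lost their receptors can sit unnoticed among expressing neighbors. Such regions call for scoring NMDA currents in individual cells. Your reporter permanently marks recombination, though, and it labels no hippocampal cells. It also needs only one recombination event, whereas a knockout needs two, so it tends to overstate the reach of deletion. There is no reason to add hippocampal recordings.

I would assemble the figure in three steps.

1. Show the reporter in dorsal horn and hippocampus from the same mice, using identical imaging settings. The spinal labeling demonstrates that detection worked.
2. Place matched CA1 in situ sections from injected and control mice beside those images, and give the number of animals examined.
3. Plot object location scores for each mouse, and describe them as preserved task performance.

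Then write that the hippocampus was spared, with no detectable recombination and with GluN1 staining comparable to controls.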